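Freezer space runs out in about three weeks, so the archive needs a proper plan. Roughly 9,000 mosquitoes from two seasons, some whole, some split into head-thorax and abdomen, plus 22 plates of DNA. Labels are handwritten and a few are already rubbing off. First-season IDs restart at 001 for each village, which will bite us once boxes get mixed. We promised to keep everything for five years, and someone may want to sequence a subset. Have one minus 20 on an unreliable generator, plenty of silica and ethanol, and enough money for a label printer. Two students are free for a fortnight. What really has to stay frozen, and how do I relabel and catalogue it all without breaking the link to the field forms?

Only the DNA needs freezing, tightly sealed, ideally with duplicate aliquots somewhere with reliable power. Store mosquitoes individually over indicating silica, which suits PCR and sporozoite ELISA, and put sequencing candidates in 95 to 100% ethanol, kept cool. Anything intended for RNA work needs someone's minus 80.

Photograph boxes, labels and forms before moving anything. Give each mosquito a unique number, with suffixes for parts and extracts. Record it against season, village, original ID, field form, box and position or plate well, and back up daily.

Print ethanol-resistant freezer barcodes and keep the old labels. Have the students work one box at a time, fading labels first, cross-checking each other. They need 900 specimens daily, so if they slip, prioritise box labels and position maps. Check silica and ethanol quarterly.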